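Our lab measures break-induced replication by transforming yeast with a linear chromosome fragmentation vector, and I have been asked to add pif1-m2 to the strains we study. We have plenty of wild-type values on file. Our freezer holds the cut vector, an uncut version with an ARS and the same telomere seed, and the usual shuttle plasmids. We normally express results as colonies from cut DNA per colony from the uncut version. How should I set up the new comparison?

Colonies in this assay arise when a cell takes up linear DNA, forms a telomere at the seed and copies a chromosome arm from the other end. Counts therefore reflect both competence and repair, and the circle is meant to cancel competence.

However, a seed-bearing circle can give no colonies in pif1-m2, even though nothing needs repairing. Heavier plating may not help. A zero makes the ratio undefined, while a depressed count can hide a defect. This was seen with one vector in S288C, and the mechanism is untested, so pilot both circles.

Pick a CEN/ARS shuttle plasmid with the same marker and no telomeric sequence. Split each competent preparation, giving one portion 100 ng of that plasmid and another 100 ng of cut vector. Choose dilutions from the pilot and inspect raw control counts. Divide each count by its fraction plated, then divide the cut-vector result by the seed-free result.

Measure wild type alongside the mutant in at least three independent experiments. Keep your filed values separate, because a control that transforms better lowers every ratio.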